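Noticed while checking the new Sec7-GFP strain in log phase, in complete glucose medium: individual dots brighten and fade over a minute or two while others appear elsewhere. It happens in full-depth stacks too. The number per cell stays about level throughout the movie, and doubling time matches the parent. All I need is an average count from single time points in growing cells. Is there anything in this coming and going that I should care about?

No, that's normal cisternal maturation. Sec7 is recruited as a Golgi cisterna reaches its late stage and leaves a minute or two later, while other cisternae are just acquiring it. A level count means that gains and losses balance, so single time points give you the average you want, and the normal doubling time is reassuring about the tag.

For the counts, I'd do the following:

1. Image at a consistent density, around OD600 0.4 to 0.6, in the same glucose medium and within about ten minutes of mounting.
2. Cover the whole cell in steps of about 0.3 µm, finishing each stack within a few seconds so that moving dots aren't counted twice.
3. Count in 3D if you can, since projections merge dots that lie above one another.
4. Keep the acquisition settings and detection threshold fixed. Some dots will always be faint because they're just arriving or leaving, so the cutoff affects the absolute number.
5. Score about 50 to 100 cells from each of three independent cultures, using one rule for whether buds count with their mothers, and report the mean and spread of the culture averages.

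The first frames of your existing full-depth movies are ideal for checking the threshold against a count by eye.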